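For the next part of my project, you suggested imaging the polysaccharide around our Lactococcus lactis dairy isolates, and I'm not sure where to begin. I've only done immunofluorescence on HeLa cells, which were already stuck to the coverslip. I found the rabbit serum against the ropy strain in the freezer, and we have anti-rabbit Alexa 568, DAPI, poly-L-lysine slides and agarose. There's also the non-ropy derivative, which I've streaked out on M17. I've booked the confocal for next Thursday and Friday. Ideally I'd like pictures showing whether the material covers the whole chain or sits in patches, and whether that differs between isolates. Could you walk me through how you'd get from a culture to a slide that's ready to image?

I'd stain live cells in suspension and image them on agarose pads. Ropy material washes off easily, so handle them gently, and try a practice run before Thursday.

1. On Wednesday, inoculate each strain into M17 with 0.5% glucose or lactose. Grow overnight at 30°C without shaking.
2. Spin 200 µL at 2,000 g for 3 minutes. Resuspend in 100 µL PBS with 1% BSA using a cut tip, and block for 15 minutes.
3. Add serum for 30 minutes, initially comparing 1:100, 1:500 and 1:2,000.
4. Wash once with 1 mL PBS, then add Alexa 568 secondary at 1:500 and DAPI at 2 µg/mL for 30 minutes in the dark.
5. Meanwhile, set 1.5% agarose in PBS between two slides spaced with tape.
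6. Wash once, resuspend in 20 µL, put 2 µL on a pad and add a #1.5 coverslip.
7. Take z-stacks with a 63× or 100× oil objective, keeping settings identical between isolates.

Include the non-ropy derivative and a no-primary control. If the derivative stains, preabsorb the serum with it. A blank isolate may simply make a polysaccharide your serum doesn't recognize.

Handling can create patches, so compare with unwashed cells in India ink, where a capsule appears as a halo. If cells won't pellet, settle them on your poly-L-lysine slides and stain as for HeLa, without detergent or drying.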